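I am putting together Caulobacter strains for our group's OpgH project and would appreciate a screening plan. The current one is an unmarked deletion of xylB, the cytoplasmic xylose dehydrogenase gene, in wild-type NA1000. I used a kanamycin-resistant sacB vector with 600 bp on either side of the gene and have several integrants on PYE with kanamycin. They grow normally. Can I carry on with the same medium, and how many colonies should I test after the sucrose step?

The colonies you will screen come from two successive crossovers. The first inserts the plasmid through one homology arm. The second removes it, restoring the original locus if it uses the same arm and leaving the deletion if it uses the other. With equal arms and equally healthy products, roughly half of the true excisions should be deletions.

That expectation can fail when the medium works against the desired strain. OpgH depletion strains, for example, should be built in M2G with inducer, because they can be unrecoverable in PYE, possibly owing to its low osmolarity. Your target, however, is a dispensable sugar catabolism enzyme, and your parent has normal opgH. The deletion does not compromise envelope protection, and growth on PYE does not require xylose use. Stay with PYE at 30°C.

1. Inoculate two or three separate integrants into PYE without kanamycin and grow them overnight to allow excision.
2. Spread dilutions on PYE with 3% sucrose, and incubate for two to three days.
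3. Patch around 50 colonies onto PYE with and without kanamycin. Keep the sensitive ones, since resistant colonies have probably inactivated sacB while retaining the vector.
4. Test about 24 by PCR, using primers beyond the two arms and parental DNA as a control. The deletion gives the shorter product.
5. Streak two positives to single colonies, sequence across the junction and freeze them.
6. If you want a functional check, compare growth on minimal medium with glucose or xylose as the sole carbon source. The mutant should grow on glucose and be defective on xylose.

This screen is ample. For deletion frequency f, the chance that n independent colonies contain none is (1−f)^n. Even at a frequency of one quarter, 24 colonies would miss only about once in a thousand attempts.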